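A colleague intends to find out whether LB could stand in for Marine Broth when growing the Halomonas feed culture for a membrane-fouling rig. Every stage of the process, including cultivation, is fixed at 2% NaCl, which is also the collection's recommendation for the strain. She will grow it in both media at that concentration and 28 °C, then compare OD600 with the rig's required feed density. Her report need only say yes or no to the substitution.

Make the LB at exactly the process concentration, with 20 g total NaCl, 10 g tryptone and 5 g yeast extract per litre, counting any salt already in the powder. Her plan rightly tests that level.

A search for any workable LB would start at 8%. Around a fifth of Halomonas strains fail at their recommended NaCl, largely those listed at 5% or less, and the extra salt rescues about three quarters of that low-salt group. Here cultivation must stay at 2%, so even excellent growth at 8% would leave her answer unchanged.

She should preculture in the test LB, keep Marine Broth as the viability control, and allow frozen stock 14 days before scoring failure. She should then confirm growth in fresh LB from OD600 0.05 against a matching blank. Her report should give medium and salt together, since a negative result would rule out this substitution without demonstrating a missing nutrient.

The plan should go ahead at 2%, with the required feed density as the pass mark.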